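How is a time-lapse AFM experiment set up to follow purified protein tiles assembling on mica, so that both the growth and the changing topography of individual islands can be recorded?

The usual approach is to start imaging bare mica in buffer, inject protein, and scan the same area repeatedly in tapping or peak force mode.

Mount freshly cleaved mica in a liquid cell with a sharp, soft cantilever of about 0.1 N/m. A reasonable starting buffer is 10 to 20 mM HEPES at pH 7.5, 50 to 150 mM KCl and 5 to 10 mM magnesium chloride. Direct adhesion may flatten curved islands, so if shape matters, keep any His tag and linker as a flexible tether and first try MES or phosphate at pH 6.5 without magnesium. This may not carry beyond bacterial shell proteins, so compare both buffers.

Allow 30 minutes for drift to settle, then inject freshly spun protein to about 5 to 20 µg/mL. Adjust concentration and salt until only a few islands nucleate, and limit evaporation throughout.

Scan 0.5 to 2 µm at 256 to 512 pixels, which takes a few minutes per frame, keeping forces near or below 100 pN. Interleave 100 to 300 nm scans of selected islands for topography. If changes take seconds, lower the concentration or use high-speed AFM.

Save the raw height data, align the frames, and flatten using only bare mica, since including islands distorts their shapes. Then track each island's area, height and cross section over time.

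Finish by imaging a previously unscanned area. If its islands look different, the tip was influencing growth, so reduce the force or pause between frames.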